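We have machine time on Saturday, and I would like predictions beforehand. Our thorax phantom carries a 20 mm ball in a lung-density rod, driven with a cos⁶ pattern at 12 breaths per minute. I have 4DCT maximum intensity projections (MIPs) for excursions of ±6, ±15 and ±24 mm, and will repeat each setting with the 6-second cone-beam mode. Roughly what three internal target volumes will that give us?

Most people would calculate the swept volume, πd³/6 + πd²A/2 for diameter d and amplitude A, and subtract a little for a faint inhale tail. The formula gives 8.0, 13.6 and 19.3 cc. Those values are useful for checking your MIPs, but your fast scans should give roughly 8, 5 and 5 cc.

Through 10 mm amplitude, a ball this size leaves a complete envelope. By 15 mm, the contour has dropped suddenly to around 1.2 times the ball's own 4.2 cc, and further travel adds almost nothing. Too few viewing angles catch the ball away from exhale, so you lose over half the envelope at your middle setting and about 70% at the largest.

On Saturday, leave metal artifact reduction off, since it can bring the collapse on earlier. Segment at −600 HU, clean up streaks in one lung window, and overlay the MIPs by matching the phantom body. Add a 60-second acquisition at ±15 mm to confirm that the missing path reappears. Report the two small contours as incomplete envelopes.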